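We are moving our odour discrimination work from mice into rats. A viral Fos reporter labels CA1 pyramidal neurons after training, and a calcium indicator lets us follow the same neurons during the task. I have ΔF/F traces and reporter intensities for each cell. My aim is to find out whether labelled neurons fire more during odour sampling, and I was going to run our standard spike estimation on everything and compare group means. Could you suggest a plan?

A calcium trace arises when spikes admit calcium and an indicator turns that calcium into light. Its size depends on both the number of spikes and the signal each one produces. Comparing group means assumes that the second quantity is the same in both groups.

In mouse CA1 slices, it is smaller in Fos-induced pyramidal cells, although their transient kinetics and intrinsic electrophysiology resemble those of their neighbours. Where this holds, common settings undercount labelled cells. Equal estimates then suggest more firing or a different pattern, an excess is probably understated, and a deficit is ambiguous. The evidence is narrow, and you cannot assume it extends to rats or your viral reporter, so make calibration your first experiment.

1. Cut slices from rats prepared with the same constructs and injections. Record nearby labelled and unlabelled neurons in current clamp while imaging.
2. Drive known numbers of action potentials, from singles to bursts. At each number, compare peak ΔF/F, integrated ΔF/F and decay.
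3. Work out g = (labelled integral per spike) / (unlabelled integral per spike).
4. If the responses are close to linear, use firing ratio = S / g, where S is the labelled-to-unlabelled ratio of integrated ΔF/F per second during the task. Propagate uncertainty across rats, and give a range if g changes with spike number.
5. Add noise to the slice traces until they resemble your task recordings, then run your standard estimator. Compare the fraction of spikes recovered in each group, since a threshold can discard small responses and widen the gap.
6. For the task data, present transient frequency, height, duration and integral separately. Longer events can carry a difference that counts miss.

Until you know g, describe any result as a comparison of calcium signals. Deciding between additional spikes and rearranged spikes during odour sampling will take electrical recordings in behaving rats.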